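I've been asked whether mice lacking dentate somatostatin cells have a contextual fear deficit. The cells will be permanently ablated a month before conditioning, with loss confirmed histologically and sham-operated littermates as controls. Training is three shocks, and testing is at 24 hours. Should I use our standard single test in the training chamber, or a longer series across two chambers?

Learning will take place in an altered circuit, and recall can become tied to such a state. With temporary silencing, a memory can seem absent until the cells are silenced again. Labs' results on that are mixed, so in a laser experiment I'd check, in both familiar and novel chambers.

But that trap needs a state that is present at training and withdrawn at testing. My cells will be gone on both days. The mice will be tested with the circuit they learned with, and there is nothing to reinstate.

I'll run the standard single test, compare percent freezing with the shams, and report any reduction as a contextual fear deficit.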